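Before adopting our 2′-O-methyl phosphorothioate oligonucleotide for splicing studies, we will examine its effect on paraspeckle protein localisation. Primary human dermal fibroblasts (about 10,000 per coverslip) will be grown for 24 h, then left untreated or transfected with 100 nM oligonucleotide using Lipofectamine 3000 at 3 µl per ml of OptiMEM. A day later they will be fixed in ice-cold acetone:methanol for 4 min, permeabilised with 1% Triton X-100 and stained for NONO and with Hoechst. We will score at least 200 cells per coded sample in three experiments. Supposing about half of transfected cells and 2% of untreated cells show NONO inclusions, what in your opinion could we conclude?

You could reasonably conclude that transfecting this oligonucleotide redistributes NONO into inclusions in a large fraction of these fibroblasts. A rise from 2% to about 50%, scored blind in at least 200 cells per sample across three experiments, is far beyond counting error. Both groups share the fixation and staining, so those steps would not account for it.

Because the comparison is with untreated cells, I considered whether Lipofectamine itself could be responsible. It would have to produce distinct NONO inclusions in nearly half the cells at an ordinary working dose. Cationic lipid can stress cells and may modestly alter paraspeckles, but an effect of that size is unlikely. Phosphorothioate backbones, by contrast, bind NONO and related proteins avidly, and transfection concentrates these oligonucleotides in the nucleus, where they can seed protein-containing bodies. A lipid-only coverslip would complete the figure, but I would not expect it to change the interpretation.

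The finding applies to this oligonucleotide delivered at 100 nM and examined after one day. It probably reflects the backbone chemistry more than the sequence, although the experiment does not separate the two. For your splicing work, the practical implication is that the treatment moves an RNA-processing protein, so some splicing changes could arise independently of target binding. Use the lowest effective concentration and compare it with a control oligonucleotide of the same length and chemistry.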